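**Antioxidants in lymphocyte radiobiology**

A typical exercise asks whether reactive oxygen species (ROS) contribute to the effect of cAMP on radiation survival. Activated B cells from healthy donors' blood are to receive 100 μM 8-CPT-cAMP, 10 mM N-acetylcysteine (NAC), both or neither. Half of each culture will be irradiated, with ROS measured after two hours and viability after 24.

The cell type determines whether these reagents are suitable. In B-cell precursor leukemia cells, the two together cause heavy apoptosis without radiation, which is easily mistaken for loss of protection. Activated normal blood B cells, however, tolerate the pair at exactly these concentrations, so the conventional design is sound.

Keep NAC and carry out the exercise as planned. Express radiation-specific killing as 1 − (irradiated viability / matched unirradiated viability), and compare the agonist's proportional effect with and without NAC in light of the ROS measurements.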